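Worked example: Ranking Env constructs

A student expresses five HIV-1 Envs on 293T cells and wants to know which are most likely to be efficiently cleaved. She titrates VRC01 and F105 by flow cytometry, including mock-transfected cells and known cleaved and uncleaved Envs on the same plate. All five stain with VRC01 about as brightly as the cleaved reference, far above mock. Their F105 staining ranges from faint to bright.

The customary ratio is appropriate here. At a matched antibody concentration, subtract the corresponding mock fluorescence from each reading and divide VRC01 by F105. Constructs resembling the cleaved reference are good candidates, whereas those resembling the uncleaved reference are probably uncleaved or open. When F105 is indistinguishable from mock, simply report the ratio as high, since its exact value is unstable.

This calculation becomes misleading when VRC01 itself scarcely binds. Shielding by the glycan at position 197 can suppress both signals on a well-expressed, cleaved Env, including one whose pseudovirus VRC01 neutralizes. In that event, PGT151 and non-neutralizing binding must each be assessed against an expression marker elsewhere on the protein, such as 2G12 or PGT121.

Every one of the student's constructs, however, stains brightly with VRC01. Each is therefore on the surface with that epitope accessible, and a low ratio reflects real F105 binding. She can rank them with the data she has. As usual, a blot of surface Env showing predominantly gp120 will confirm cleavage in the leaders.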